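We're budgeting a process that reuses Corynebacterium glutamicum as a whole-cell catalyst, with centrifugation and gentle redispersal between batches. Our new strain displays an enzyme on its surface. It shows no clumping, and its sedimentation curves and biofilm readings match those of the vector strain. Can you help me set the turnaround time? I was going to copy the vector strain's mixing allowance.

Measure that allowance first. A displayed protein can leave your existing readings unchanged yet hold cells together once centrifugation packs them.

Prepare three independent cultures per strain, equalize their densities and volumes, and spin them identically. Retain the liquid and skip vortexing, which would hide any difference. Roll the undisturbed pellets at roughly 33 rpm and plot OD600 from the top of each tube for two hours.

If the catalyst's curve lags, allow for longer mixing. This assay is not established for predicting process times, so confirm the allowance in your own equipment.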